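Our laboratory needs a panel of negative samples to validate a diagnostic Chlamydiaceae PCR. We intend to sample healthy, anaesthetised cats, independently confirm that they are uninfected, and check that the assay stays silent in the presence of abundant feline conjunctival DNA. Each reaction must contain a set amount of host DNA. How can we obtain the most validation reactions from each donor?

Reactions per donor equal recovered host DNA divided by the amount required per reaction. Recovery is therefore what we must raise, and picking stiff bristles does not ensure it. From uninflamed, Chlamydiaceae-negative eyes of anaesthetised cats, a small FLOQSwab amplifies about 2.5 cycles ahead of a cervical brush on average. Each cycle is roughly a doubling, so 2^2.5 gives five to six times as many reactions.

Build the panel with these flocked swabs: store them dry at −20 °C, extract with the Maxwell 16 Buccal Swab LEV kit into 50 µL, and portion by albumin qPCR.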